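A process can yield less when it is driven harder, because the drive starts doing damage of its own. My example from today's reading is plasmid delivery by bacterial mating. Extra donors ought to mean extra edited recipients, but without a gene that excludes further partners, recipients are mated repeatedly and can die. Counting only the edited fraction of survivors conceals the loss.

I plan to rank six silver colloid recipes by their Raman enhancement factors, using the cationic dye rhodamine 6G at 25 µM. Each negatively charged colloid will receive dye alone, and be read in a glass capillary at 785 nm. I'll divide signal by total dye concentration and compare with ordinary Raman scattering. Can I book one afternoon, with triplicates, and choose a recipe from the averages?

My ranking rests on one heavy dose of the very agent that makes the product, so it could reflect tolerance of excess. The dye corresponds to the donors, and useful aggregates to the edited cells, although only the pattern carries over. Dividing by all the dye, adsorbed or not, would depress the factors further. I might reject the best recipe with excellent precision.

For rhodamine this needs testing. With berberine aggregating hydroxylamine-reduced silver, the signal has a narrow summit near 1 µM, is several times smaller at 10–100 µM, and is gone at 0.1 µM. A monolayer estimate won't place that summit, nor will seeing aggregates, but strong extinction near 700 nm helps. I'll book an earlier session to scan every recipe at 0.1, 1, 10 and 100 µM, recording extinction and refining around the best points. The triplicates can then compare recipes at matched concentrations near those peaks, all at the same time after mixing.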